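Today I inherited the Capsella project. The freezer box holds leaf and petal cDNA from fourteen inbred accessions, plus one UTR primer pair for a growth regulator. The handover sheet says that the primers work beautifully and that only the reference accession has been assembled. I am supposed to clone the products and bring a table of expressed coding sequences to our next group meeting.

A quick table of majority clones could record my primer's preferences as differences between accessions. Inbreeding doesn't protect me, because duplicated first exons can give one homozygous plant two transcripts, and unlike 5′ UTRs can make them amplify very unevenly.

Could I just pick more colonies? For 95% detection I need ln(0.05)/ln(1−f), or 29 clones for a form making up a tenth of the product. But f is already biased by then.

So I'll order another forward primer now, giving me non-overlapping sites beside the start codon and farther upstream. I'll also scan the reference for distant exon copies. Every accession and tissue gets both reactions with the common reverse primer, and I'll clone all sizes and score about twelve inserts from each, UTRs included.

Agreement with no recurring alternative, beyond splice variants, earns one table entry. Anything else waits until I've sequenced the locus, upstream region included, and placed each form on a copy or allele.

I don't know how common this trouble is, and two primers might still miss something. My table will say so.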